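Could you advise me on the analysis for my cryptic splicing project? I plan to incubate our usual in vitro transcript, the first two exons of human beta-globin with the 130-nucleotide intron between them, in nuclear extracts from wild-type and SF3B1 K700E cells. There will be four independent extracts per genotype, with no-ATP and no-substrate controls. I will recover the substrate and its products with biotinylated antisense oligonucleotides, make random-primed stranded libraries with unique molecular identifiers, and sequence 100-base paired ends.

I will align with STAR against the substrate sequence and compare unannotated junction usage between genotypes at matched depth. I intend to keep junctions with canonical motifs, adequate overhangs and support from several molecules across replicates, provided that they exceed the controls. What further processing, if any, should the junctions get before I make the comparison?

Your capture will bring down unspliced transcript, free first exon, lariats and ligated exons together, so consider which of those could pass as a cryptic junction.

The unspliced RNA could, if reverse transcriptase jumps between short repeats or the transcript preparation contains a few deleted molecules. But those events do not need splicing, so they should also appear without ATP, and you already require canonical motifs and an excess over that control. Endogenous globin RNA from the extract is covered by the no-substrate control, while the molecular identifiers and replicates deal with PCR jackpots.

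Lariats deserve a second look because they depend on ATP and so escape your controls. Reverse transcriptase can cross the branch, producing a read in which sequence near the branchpoint is followed by the start of the intron. That order runs backward along your reference, however. STAR should clip those reads, leave them unmapped or treat them as chimeric, and any forced forward alignment is unlikely to meet both your motif and overhang rules. I see no need for a lariat filter.

Nor would I merge nearby junctions or discard those close to the normal acceptor. With accurate short reads on one small, known sequence, the boundaries should be well resolved. K700E tends to shift acceptor choice only a short distance upstream, so that kind of tidying could erase your effect.

What can still mislead you is how much of each library comes from spliced RNA. Extracts differ in activity, and much of the captured material may be unreacted substrate. At equal total depth, a more active extract will show more cryptic molecules even if its choice of sites is identical. That is a matter of the denominator, and further filtering would not help.

I am fairly confident, then, that the junctions need no further processing. Go ahead with your filters, and express each junction as a fraction of all deduplicated spliced molecules, including the normal product, with the four extracts per genotype as your replicates.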